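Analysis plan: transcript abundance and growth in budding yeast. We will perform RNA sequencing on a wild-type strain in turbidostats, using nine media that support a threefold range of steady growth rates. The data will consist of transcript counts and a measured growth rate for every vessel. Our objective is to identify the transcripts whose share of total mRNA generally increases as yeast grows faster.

Conclusions will rest on a comparison with independent datasets. For protein expression in E. coli and B. subtilis, growth slopes often differ between datasets, even in sign, so one regression cannot be relied on to describe a gene. That finding is not established for mRNA or yeast, and we will check it in our own case.

We will obtain public wild-type, steady-state yeast series, each spanning at least twofold in growth rate, and include as many conditions as possible. Abundances will be expressed as transcript copy fractions on a common reference. Within each series, we will retain genes detected in half or more of the conditions, add a pseudocount near the smallest detected fraction, and regress ln(fraction) on growth rate. Fits will be repeated with zeros omitted.

The primary table will show each series' slope k and standard error SE, alongside sign agreement and spread. Any summary, Σ(k/SE²)/Σ(1/SE²), will be identified as a weighted average of these series. Transcripts that rise throughout will make the final list, and those rising in just one series will be marked unconfirmed.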